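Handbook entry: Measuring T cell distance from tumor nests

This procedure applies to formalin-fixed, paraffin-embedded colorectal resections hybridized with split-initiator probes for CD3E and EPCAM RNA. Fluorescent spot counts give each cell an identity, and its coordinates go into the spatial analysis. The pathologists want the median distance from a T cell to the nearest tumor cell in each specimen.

The customary HCR setup uses 60 nM of each hairpin overnight, but it can deposit spots where there is no target. Tumor cells miscalled as T cells then shorten the measured distances.

1. Prepare for 6 nM per hairpin, because surplus hairpin is the likely source of stray signal. Five slides take 1 µL of each of four 3 µM stocks and 496 µL of amplification buffer.
2. Before mixing, heat the hairpins separately at 95 °C for 90 seconds and cool them in darkness for 30 minutes so they fold properly.
3. Amplify for 12 to 16 hours in the dark at room temperature, since briefer reactions weaken true spots.
4. Include 20 and 60 nM sections in the first run, with no-probe controls at all three levels, because 6 nM is only one laboratory's recommendation. Keep the lowest level that retains known positive cells.
5. Exclude cells that glow in a dye-free channel, and confirm that CD3E and EPCAM calls seldom overlap before computing distances, since every distance depends on two correct identities.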